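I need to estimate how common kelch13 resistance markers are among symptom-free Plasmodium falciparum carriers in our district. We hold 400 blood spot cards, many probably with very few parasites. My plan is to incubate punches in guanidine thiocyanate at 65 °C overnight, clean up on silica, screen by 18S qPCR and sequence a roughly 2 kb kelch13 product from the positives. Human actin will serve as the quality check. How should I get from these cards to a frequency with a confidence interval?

Your estimate depends on which infections yield a sequence, so change the lysis first. Overnight heating in guanidine can push sparse parasite DNA below detection while improving actin. Faint infections could be recorded as uninfected, leaving a frequency that describes mainly the heavier ones. A confidence interval would not reveal that bias.

1. Prepare lysis buffer at pH 6.0–6.5 containing 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris. Do not alter the salt or alcohol for convenience.
2. Shake at 65 °C for two hours and stop. One hour suffices for 18S, but the long kelch13 product benefits from the second.
3. Complete binding, washing and elution directly afterwards. Postpone a batch by leaving its punches dry.
4. Process a blank and a control spot of about 2,000 parasites/mL each time. Redo any batch whose positive fails, whatever actin says.
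5. Pilot this before committing the cards, since support comes from cultured parasites in one laboratory. Compare any modification with the short lysis on three or more low-density spots in duplicate. For efficient PCR, parasite recovery changes by a factor of about 2^(reference Ct − new Ct). Confirm with kelch13 itself, because a good short product does not guarantee a long one.
6. Screen the cards, then amplify and sequence the positives. Expect some dropout at a few hundred parasites/mL even with good extraction.
7. Divide the number of infections carrying a marker by the number successfully sequenced, and give a Wilson 95% interval, or a cluster-adjusted one if you sampled by village or household. State how you counted mixed infections, and never score a failed amplification as wild type.

Finally, report sequencing success by 18S Ct range, so that readers can see how well the faintest infections are represented.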